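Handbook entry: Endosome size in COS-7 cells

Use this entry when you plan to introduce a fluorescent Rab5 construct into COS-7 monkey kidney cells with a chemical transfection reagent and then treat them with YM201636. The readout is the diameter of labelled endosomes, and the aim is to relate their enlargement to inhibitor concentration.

1. Prepare YM201636 in fresh, reagent-free medium, because informal observation shows that it precipitates readily around transfection reagents.
2. Wash every well, controls included, at least three times with complete medium. This works for transfected HeLa cells and is the starting procedure for COS-7.
3. Add the drug and inspect for precipitate by microscope. Enlarged endosomes cannot confirm the dose, since just 100 nM mildly affects HeLa cells in four hours.
4. Measure only wells free of drug precipitate, because solid drug is missing from the dissolved dose.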